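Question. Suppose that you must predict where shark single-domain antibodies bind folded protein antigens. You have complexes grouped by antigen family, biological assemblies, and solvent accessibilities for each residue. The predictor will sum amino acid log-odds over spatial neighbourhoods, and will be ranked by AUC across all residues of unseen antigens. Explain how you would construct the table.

Model answer. A log-odds table needs a reference group, and the candidates here are of two sorts: some resemble the positives, and others are plainly different. Keeping only the similar sort seems rigorous, yet it erases the largest contrast available, even though both sorts will appear at evaluation.

The two sorts are non-binding surface and buried core. With conventional antibodies, summed propensities owe much of their success to surface-versus-core composition. Excluding the core lowers all-residue AUC, and a separate exposure term does not wholly undo the damage. These antigens have cores too, so I would suspect the same loss. However, single-domain antibodies may favour different sites, so this needs checking.

I would begin with buried residues retained in the background. Residues within 4 Å of the antibody would be epitope, and all others background. After down-weighting redundancy and adding pseudocounts, I would calculate log[p_epitope/p_background] from the training families only. As a check, I would build a surface-only table on identical folds, tune the radius and exposure weight separately for each, and pair their AUCs by family. The unfiltered table should come out ahead if the effect carries over, and I would keep it unless the filtered one won.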